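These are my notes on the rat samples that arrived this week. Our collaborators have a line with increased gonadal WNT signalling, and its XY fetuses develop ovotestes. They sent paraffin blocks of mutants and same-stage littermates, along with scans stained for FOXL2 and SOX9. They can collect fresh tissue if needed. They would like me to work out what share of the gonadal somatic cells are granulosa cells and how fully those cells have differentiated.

I can't get that share from these two markers alone. In XY mice lacking Znrf3, FOXL2-positive, SOX9-negative cells include an enlarged, feminised population of supporting-like cells (SLCs). They seem to reach the ovarian poles, so discarding rete and interstitium still leaves an overcount. That knowledge comes from one mouse mutant on one background, which makes it something to test in rats.

I'll cut new sections and combine PAX8 with FOXL2 and SOX9, plus NR5A1 to mark out the somatic tissue. Mesonephric tubules will tell me whether the PAX8 antibody works in rat. The crucial choice is to threshold against the negative control, because looking only for bright cells would lose the SLCs with the most FOXL2.

At each pole, centrally and along the mesonephric border, I'll sort FOXL2 cells three ways. Those with PAX8 are possible SLCs, those with SOX9 and no PAX8 are mixed, and the remainder are granulosa candidates. I'll divide candidates by gonadal somatic cells and multiply by 100, then do likewise for all FOXL2-positive, SOX9-negative cells. Since those two proteins rarely share a nucleus, I'll also look for mixed identity with Sox9/Fst on the next section.

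My two percentages won't necessarily bracket the truth. The panel is unvalidated, PAX8 isn't confined to SLCs, and dim SLCs or precursors may remain among the candidates. I'll therefore request fresh gonads for single-cell RNA sequencing, each processed separately, with XX and XY controls of the same strain and stage. Joint clustering will let me count granulosa cells, SLCs and precursors, and see whether normal rat testes still contain mixed cells at this age.

For completeness of differentiation, I'll order genes by area under the ROC curve for wild-type granulosa versus other XX cells. Each enters a generalised linear model in turn and stays if cross-validated discrimination improves, until gains stop (around 25–50 genes in mice). After repeating this for Sertoli versus other XY cells, I'll plot every supporting cell on both axes with its cluster label, since SLCs can also earn high granulosa scores.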